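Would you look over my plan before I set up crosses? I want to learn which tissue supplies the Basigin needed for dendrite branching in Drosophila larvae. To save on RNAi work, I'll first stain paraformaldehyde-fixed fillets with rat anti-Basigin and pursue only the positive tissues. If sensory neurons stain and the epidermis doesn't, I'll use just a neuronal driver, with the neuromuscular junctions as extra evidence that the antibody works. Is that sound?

No, because it could eliminate the epidermis for a purely technical reason. In tissue fixed beforehand, this antibody can miss epidermal Basigin while labeling both of your reference structures. Neither can vouch for an epidermal negative.

Run the preliminary stain this way:

1. Bathe live fillets in the rat primary at 1:100, free of detergent, for 15 minutes at room temperature.
2. Change the PBS three times, once every 3 minutes.
3. Immediately add 4% paraformaldehyde and leave it for 18 minutes.
4. Permeabilize, counterstain for Coracle, and add secondaries.

This order gives labeling at epidermal borders and along Coracle-associated dendrite segments. GFP protein traps broadly agree, but the specificity of the live signal is still unconfirmed. Your RNAi animals can test it, so stain epidermal knockdowns and controls together and look for a drop at the borders.

Where the protein sits won't by itself tell you where it is needed. Set up crosses with both epidermal and neuronal drivers, and score branching in each.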